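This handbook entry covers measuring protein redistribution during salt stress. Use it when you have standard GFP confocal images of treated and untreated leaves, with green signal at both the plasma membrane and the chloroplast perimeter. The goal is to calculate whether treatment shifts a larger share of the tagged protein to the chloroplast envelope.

Dividing perimeter intensity by total intensity is customary, but it can count autofluorescence as protein. Even red-emitting chloroplasts can produce green outlines.

1. Measure green-channel lifetimes in both conditions, because shape cannot identify an emitter.
2. Compare perimeters with plasma membranes and chloroplast interiors, which provide references for GFP (typically 2–3 ns) and background (usually shorter).
3. If lifetime imaging is unavailable, unmix against GFP and unlabeled chloroplasts, since their spectra differ.
4. Calculate redistribution only from verified GFP, because changing background could otherwise resemble protein movement.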